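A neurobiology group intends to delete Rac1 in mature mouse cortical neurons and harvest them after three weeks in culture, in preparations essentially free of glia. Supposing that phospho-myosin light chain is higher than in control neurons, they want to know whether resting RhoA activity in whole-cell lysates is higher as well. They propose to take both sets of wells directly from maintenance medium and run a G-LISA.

**1. In what setting does Rac1 loss produce high phospho-myosin with a deceptively ordinary RhoA reading?**

This happens in proliferating cultures of mouse kidney collecting duct cells. Without synchronization, the nulls resemble controls in RhoA activity, but when both are held in G2 with the Cdk1 inhibitor RO-3306, the nulls are higher. That is why someone investigating a comparable defect in mitotic rounding or timing should examine a G2 fraction before discarding RhoA as an explanation.

**2. Which feature of the present experiment decides whether that precaution applies?**

Mature neurons are postmitotic. They have left the cell cycle, so there is no G2 population to overlook, and these preparations have practically no dividing glia to supply one. RO-3306 collects cells in G2 only if they are traveling toward mitosis, and thymidine collects them at G1/S only if they are attempting to copy their DNA. Here either would add a drug exposure while enriching nothing. Sharing a deleted gene and a myosin phenotype with the kidney cells does not change that. Whatever is raising phospho-myosin in the neurons, direct harvest is the right design.

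**3. What steps will answer the group's question?**

Use several independent neuronal preparations, each providing mutant and control wells of the same age, density and feeding schedule. Confirm loss of Rac1 in sister wells. Rinse on ice, lyse quickly in cold buffer, clarify, and snap-freeze aliquots, because RhoA hydrolyzes its bound GTP during slow handling. Keep a little of each lysate for a protein assay and a total RhoA blot.

Equalize protein concentrations and load replicate wells, including a buffer blank and the kit's active RhoA control. Subtract the blank, average the replicate wells, and compare genotypes within each preparation. Give the difference and its confidence interval as the estimate for resting, whole-cell activity. The group should run the assay on unsynchronized neurons, exactly as proposed.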